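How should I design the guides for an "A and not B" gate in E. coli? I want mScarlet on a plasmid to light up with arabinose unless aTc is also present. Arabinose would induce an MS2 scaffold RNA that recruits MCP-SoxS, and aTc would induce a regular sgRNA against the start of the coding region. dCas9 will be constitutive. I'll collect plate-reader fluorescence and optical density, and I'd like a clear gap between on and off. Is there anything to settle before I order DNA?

Yes, order the repressing guide with the same MS2 scaffold as the activating guide.

With your current design, expect a very weak on state even without aTc. Inducing a plain sgRNA also strongly lowers activation when it has no target at all. The reason isn't settled. The sgRNA may beat the scaffold RNA to a limited supply of dCas9, and leaky expression might account for the trouble without inducer.

Matching the scaffolds restores good activation and removes the targetless interference. It sounds backwards, but a scaffolded guide bound downstream of a promoter represses even with MCP-SoxS present. Other labs' results are mixed, though, so include the controls below.

1. Use the b2 scaffold with one 3′ MS2 hairpin for both guides, and express MCP-SoxS strongly.
2. Place the activation site 81 bases upstream of the transcription start, and keep the repression site downstream of the promoter.
3. Build a control that keeps both guides but lacks the repression site. Since your site is in the coding region, you can remove it with synonymous changes.
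4. Grow both circuits with no inducer, arabinose alone, aTc alone and both. Subtract blanks and divide fluorescence by optical density.
5. In the control, compare arabinose alone with both inducers. A drop means that the repressing guide interferes without its site.
6. With arabinose alone, compare the gate with the control. Much weaker activation in the gate is the second kind of failure.
7. Confirm that adding aTc turns the gate far enough off. A scaffolded guide may not repress as strongly as a plain one.

Trimming four bases off the sgRNA won't rescue this gate. It stops the targetless interference but leaves almost no activation when both guides act on one gene. Extra dCas9 has no established benefit, and high levels are toxic.

Order the matched pair and the control reporter together, and use the gate once it passes steps 5 to 7.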